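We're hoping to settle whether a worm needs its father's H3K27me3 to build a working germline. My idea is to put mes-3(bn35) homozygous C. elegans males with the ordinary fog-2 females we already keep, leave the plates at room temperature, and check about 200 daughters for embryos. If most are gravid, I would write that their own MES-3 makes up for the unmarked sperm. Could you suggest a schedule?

Build the schedule around mes-3/+; fem-2(ts) mothers, feminized at 24 °C, with their broods grown at 15 °C. With them, homozygous mutant fathers leave about nine of every ten homozygous daughters sterile, along with three of every four heterozygotes. Reportedly the mother needs both mutations, and your females have neither, so gravid daughters would not justify your conclusion.

Begin by expanding mes-3(bn35)/hT2-GFP; fem-2(b245ts), with males, at 15 °C. One generation before mating, place L4 hermaphrodites at 24 °C. Their fluorescent, feminized daughters will be your mothers.

On mating day, collect males from the 15 °C plates. Give half the mothers first-generation nonfluorescent males, whose sperm lack H3K27me3, and give the rest fluorescent heterozygotes. Keep all offspring at 15 °C until adulthood.

Then score embryos, comparing sires within each offspring genotype. Daughters of heterozygous sires should be largely fertile. Run your fog-2 cross alongside if it interests you, but base the paper on the fem-2 cross, attributing excess sterility to the father's missing MES-3, most likely acting through unmarked sperm chromosomes.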